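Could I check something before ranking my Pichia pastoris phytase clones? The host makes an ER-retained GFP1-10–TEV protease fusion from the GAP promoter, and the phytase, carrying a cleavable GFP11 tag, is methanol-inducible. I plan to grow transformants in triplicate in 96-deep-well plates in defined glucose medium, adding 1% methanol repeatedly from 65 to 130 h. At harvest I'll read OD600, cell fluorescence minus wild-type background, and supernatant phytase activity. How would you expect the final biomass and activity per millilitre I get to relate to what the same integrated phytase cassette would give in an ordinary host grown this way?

The main thing to weigh is that your host makes an extra ER protein from a strong promoter throughout growth. GFP1-10 folds imperfectly on its own, so the fusion could occupy chaperones that phytase also needs. To reduce final biomass substantially, though, it would have to lower the yield on carbon or cause sustained stress. A slightly slower strain has time to exhaust its glucose and catch up by 65 h, and growth after that is largely limited by methanol and oxygen supply. GAP expression also tends to fall on methanol. Some competition for folding is plausible, particularly in high-copy clones, but I would expect a modest cost.

The sensor could also hold phytase back, because GFP11 binds GFP1-10 almost irreversibly. Your cleavable linker addresses this by releasing the enzyme while the fluorescent complex stays behind. TEV may work less efficiently in the ER, but a large loss would require both poor cleavage and enough sensor to capture much of the phytase, with each sensor molecule binding only once.

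Protease toxicity seems less likely still. TEV is highly sequence-specific and generally tolerated by yeast, so damage to the host or to a phytase without an internal recognition site should be small.

I would therefore expect final biomass close to that of an ordinary host, and activity per millilitre that is comparable or somewhat lower, assuming the same locus, copy number and methanol-utilisation phenotype. As a rough estimate, any shortfall should be within a few tens of percent. You can go ahead with the ranking, using supernatant activity to decide among the leaders. If you need an exact production figure, measure it with the same cassette in a sensor-free host, since the wild-type fluorescence control won't provide that comparison.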